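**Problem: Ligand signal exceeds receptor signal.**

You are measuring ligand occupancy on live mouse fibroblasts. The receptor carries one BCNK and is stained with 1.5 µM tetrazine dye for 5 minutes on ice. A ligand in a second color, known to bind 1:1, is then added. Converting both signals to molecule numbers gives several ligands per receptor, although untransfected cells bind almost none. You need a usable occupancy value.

**Explanation:** The dye probably counts a minority of receptors. On intact cells, rapid coupling lasts only 1-2 minutes before becoming sluggish, whatever solution kinetics predicts. A yield near 20% would inflate occupancy fivefold. Raising temperature, duration or dose is unlikely to close that gap, and cells may not tolerate more than about 1.6 µM.

**Fix:** Replace the denominator with a cytoplasmic eGFP count. Establish each fluorophore's brightness (B = count rate / particle number) by solution fluorescence correlation spectroscopy under your acquisition settings. Tetrazine quenches its dye, so pretreat that standard for 30 minutes with BCNK in 500-fold excess.

Acquire unsaturated photon counts from 15-40 cells using a common membrane mask. For each color, N = mean counts / (pixel dwell time × B). After dividing N(eGFP) by 0.8, occupancy is N(ligand) / N(eGFP), and labeling yield is N(dye) / N(eGFP).

**Verification:** Saturating ligand, corrected for its unlabeled fraction, should fully occupy the eGFP-tagged receptor lacking BCNK. Evidence on yields is limited and conflicting between labs, so measure yours in fibroblasts before blaming the labeling.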